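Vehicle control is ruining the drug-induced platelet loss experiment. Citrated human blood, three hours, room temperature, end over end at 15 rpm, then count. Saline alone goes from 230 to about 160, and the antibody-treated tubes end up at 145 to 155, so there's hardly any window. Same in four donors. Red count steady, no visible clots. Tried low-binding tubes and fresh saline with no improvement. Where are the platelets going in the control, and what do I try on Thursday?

The rotation is very likely doing it. Even gentle tumbling makes platelets clump in citrate, and three hours can take about 30% off the count, enough to explain your whole control loss. Microaggregates, and possibly platelets stuck to leukocytes, drop out of the count without forming visible clots. The steady red count argues against dilution or settling, and the low-binding result makes wall loss less likely.

On Thursday, split one donor's fresh blood into rotated and upright stationary tubes, each with saline or antibody, plus a stationary tube with nothing added to check the saline. Use small, nearly full, capped tubes and count separate ones at 0, 15, 30, 60 and 180 minutes, inverting gently only after additions and just before reading. Films from the final samples should show any clumps, including groups of just three or four platelets, with CD41 and CD45 flow cytometry to check for leukocyte binding if needed.

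Expect standing still to roughly halve the three-hour loss, since citrate counts drift down even without mixing. If it does, drop the rotator and use the earliest time that separates antibody from its time-matched control. If the control still falls too far, shorten the incubation and try hirudin blood, checking its stability too. Magnesium sulfate won't rescue a rotated assay, as it loses about as much. About 1 µM PGE1 in a spare control would test for activation, but keep it out of the main experiment because it could mask the antibody's effect.

If the control holds and the antibody still does little, titrate it against a positive control, since loss that depends on splenic clearance won't appear in a tube.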